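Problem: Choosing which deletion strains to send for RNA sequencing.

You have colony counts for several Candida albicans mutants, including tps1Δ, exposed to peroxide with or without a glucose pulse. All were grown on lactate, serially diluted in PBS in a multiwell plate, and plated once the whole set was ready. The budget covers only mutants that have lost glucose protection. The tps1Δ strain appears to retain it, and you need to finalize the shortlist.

Action: Keep tps1Δ on the list until you have repeated its assay. Waiting in PBS can kill this strain within 20 minutes, probably osmotically. Each normalized value equals real survival multiplied by the ratio of dilution recovery in challenged cells to that in unchallenged cells. If glucose alters that ratio, an unprotected mutant can look protected, and you will discard the very strain you wanted.

1. Split samples from each strain and treatment among PBS, fresh medium and 1 M sorbitol. Hold them as long as your slowest sample waits, then plate.
2. Calculate recovery as colonies from each diluent divided by colonies from medium. Keep PBS data only where recovery is unaffected across treatments.
3. Reassay affected strains and controls, using sterile 1 M sorbitol for every dilution and rinse if it recovers them well. Plate in small batches.
4. Use marker-matched prototrophs, and reduce the mutant's peroxide dose until either a rise or a fall is measurable.
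5. Rebuild the shortlist from survival with glucose divided by survival without it, at one dose per strain.

Evidence on the size of the loss is limited, so do not borrow a correction factor.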